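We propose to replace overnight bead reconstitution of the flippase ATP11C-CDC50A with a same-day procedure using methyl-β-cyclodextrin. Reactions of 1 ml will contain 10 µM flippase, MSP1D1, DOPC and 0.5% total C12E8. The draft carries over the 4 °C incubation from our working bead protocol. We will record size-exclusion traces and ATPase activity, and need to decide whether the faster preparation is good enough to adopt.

The cyclodextrin reactions will be assembled at 30 °C, while the bead reference will remain cold. Cyclodextrin removal of C12E8 produces fewer, less uniform empty DOPC discs at cooler temperatures, despite the lipid being fluid. That has not been established for loaded discs, but carrying over 4 °C risks rejecting the new procedure unfairly. The brief warm procedure preserves this flippase's activity.

We will use 16 MSP1D1 and 50 added DOPC per flippase, and prewarm for 5 minutes. Detergent at 0.5% is 18.6 × 0.5 = 9.3 mM, so each reaction will receive 93 µl of 100 mM cyclodextrin, with immediate mixing. After 15 minutes at 30 °C, samples will be spun at 100,000 × g for 20 minutes and separated by detergent-free size exclusion, both at 4 °C.

For each route, we will assess peak height, width and position at 280 nm, and compare resolubilised ATPase activity with that of the starting protein. We will adopt the same-day route if it supplies enough active discs with uniformity comparable to the bead preparation.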